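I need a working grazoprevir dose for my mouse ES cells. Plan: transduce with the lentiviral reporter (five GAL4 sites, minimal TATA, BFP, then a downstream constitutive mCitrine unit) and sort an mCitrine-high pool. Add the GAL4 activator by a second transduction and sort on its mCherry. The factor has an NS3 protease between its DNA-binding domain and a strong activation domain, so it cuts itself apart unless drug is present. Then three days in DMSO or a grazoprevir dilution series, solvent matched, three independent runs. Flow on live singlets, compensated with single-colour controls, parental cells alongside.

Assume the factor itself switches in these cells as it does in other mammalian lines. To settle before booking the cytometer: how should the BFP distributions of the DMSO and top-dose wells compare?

If your DMSO and top-dose wells looked alike despite good compensation and clean parental cells, I would first suspect the reporter firing on its own. Parental cells cannot reveal that, and sorting for high mCitrine favours multiple copies and active integration sites, where nearby enhancers could stimulate the TATA promoter. To obscure induction, though, that leak would have to approach the output of a strong activator across much of the pool. Mouse cells have no GAL4, a minimal TATA is weak, and the constitutive unit lies downstream, so in the usual orientation it transcribes away from BFP. A dim shoulder or a small bright tail is much likelier than overwhelming background. A well of your reporter-only pool would distinguish this from any factor escaping cleavage.

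The opposite failure would be lentiviral silencing, which is common in ES cells and could leave some cells unable to respond. It would have to affect most of the pool to erase the difference. You have selected for expression of both constructs, the treatment lasts only three days, and mCitrine and mCherry will show which cells still express them. With recently sorted cells, I would expect it to cost you only a fraction of the responders.

You should therefore see the top-dose distribution shifted clearly towards higher BFP, because grazoprevir inhibits NS3 and keeps the activator intact. DMSO cells should sit near or somewhat above parental autofluorescence. Treated cells should form a broad, bright population, plausibly tenfold or more higher as a rough estimate, with some remaining negative. Three days is ample for BFP to accumulate, so go ahead and book the cytometer. Compare median BFP and percentage positive within the mCitrine and mCherry double-positive gate, and take the lowest dose that reaches the plateau with healthy cells.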